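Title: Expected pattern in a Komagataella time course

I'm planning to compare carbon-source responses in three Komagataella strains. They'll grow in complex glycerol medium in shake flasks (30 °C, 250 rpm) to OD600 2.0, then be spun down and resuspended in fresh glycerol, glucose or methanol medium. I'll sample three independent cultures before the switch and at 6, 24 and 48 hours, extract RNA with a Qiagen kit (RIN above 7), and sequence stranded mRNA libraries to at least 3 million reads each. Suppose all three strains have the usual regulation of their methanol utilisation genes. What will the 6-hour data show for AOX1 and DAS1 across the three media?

At OD600 2.0, your cells should be growing actively with plenty of glycerol, so AOX1 and DAS1 will start low. Starting density could shape the response if it brought oxygen limitation or carbon exhaustion before sampling. Assuming resuspension at the same density, six hours allows roughly two or three doublings, consuming several grams of substrate per litre out of the usual 10 to 20. The glucose and glycerol cultures should therefore still be repressed. Even early depletion would give only modest derepression, far short of methanol induction, although it will matter when you interpret 24 and 48 hours.

Some glycerol will also travel with the pellet into the methanol medium. A rough 1% carryover from 1% glycerol leaves about 0.1 g/L, which these cells should consume within an hour. It would have to persist for most of the six hours to hide induction, while ordinary methanol doses should outlast that interval despite uptake and evaporation. Once induced, both messages are abundant and polyadenylated, so they should pass readily through library preparation and give thousands of reads or more at your depth.

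At six hours, expect AOX1 and DAS1 to be strongly induced in methanol in all three strains, ranking among the most abundant transcripts and roughly a hundredfold or more above glucose. They should be lowest in glucose and remain low in glycerol, near the pre-switch level and possibly somewhat above glucose.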